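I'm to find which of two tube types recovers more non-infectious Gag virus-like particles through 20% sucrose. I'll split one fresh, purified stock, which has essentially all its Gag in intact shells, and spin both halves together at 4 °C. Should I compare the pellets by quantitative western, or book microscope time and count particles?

A western would have me naming a total after one component, which goes wrong when something else feeds the signal. Gland RNA counts, for instance, can overrate a peptide when most reads come from its transcript's untranslated tail. Likewise, an assembly-defective Gag mutant can give a strong pellet band without recognizable particles, probably by leaving cells on membrane debris. There, only electron microscopy establishes that particles exist.

But that error needs a pool of Gag outside particles, and my stock has none worth counting. No cells are present to shed more. The western will do. I'll resuspend the pellets in equal volumes, run them beside a dilution series of the input, and choose the tube with the higher recovery.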